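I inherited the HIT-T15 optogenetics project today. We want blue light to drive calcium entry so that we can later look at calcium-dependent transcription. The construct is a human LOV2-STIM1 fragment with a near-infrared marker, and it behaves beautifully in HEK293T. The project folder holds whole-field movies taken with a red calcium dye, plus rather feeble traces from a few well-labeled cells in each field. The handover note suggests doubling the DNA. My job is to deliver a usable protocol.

Before I touch the DNA dose, I want to know about the cells nobody outlined. Those traces all came from well-labeled cells. This actuator borrows the cell's own Orai, and in HIT-T15 heavy expression can give weaker responses than light expression. Doubling the DNA could make things worse. HEK293T responds so uniformly that it tells me little about the right dose here.

First, I will reopen the movies and outline everything above background in the marker channel, including cells that do nothing.

Second, I will confirm that the opening frames preceded any blue light and use them for F0. I will stay with the red dye, since Fura-2 excitation can itself switch on LOV2. My readout will be (F − F0)/F0 about 100 seconds into stimulation, with the time adjusted once from the traces and then held fixed.

Third, I will plot each response against marker brightness, look at the shape and run a two-sided Spearman test. I expect a downward trend, but the evidence is too limited to borrow a slope, and the mechanism is unsettled.

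Fourth, I will plot F0 against brightness, because a raised baseline could shrink the quotient by arithmetic alone. Dye loading also affects F0, so I will fix a dish in darkness and look for nuclear NFAT as a separate sign of leak.

Fifth comes the experiment that matters most. I will run the present construct beside one carrying human Orai1 on the same transcript, at a modest dose. If we need speed, I can use the fly actuator with fly Orai and read at about 15 seconds, remembering that its dark activity grows with expression. I must not mix species.

I will adopt co-expression if the bright cells recover. They need not outperform the dim ones, since similar responses across the range are what I want. Should the project turn toward native Orai, I will titrate the actuator downward instead.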